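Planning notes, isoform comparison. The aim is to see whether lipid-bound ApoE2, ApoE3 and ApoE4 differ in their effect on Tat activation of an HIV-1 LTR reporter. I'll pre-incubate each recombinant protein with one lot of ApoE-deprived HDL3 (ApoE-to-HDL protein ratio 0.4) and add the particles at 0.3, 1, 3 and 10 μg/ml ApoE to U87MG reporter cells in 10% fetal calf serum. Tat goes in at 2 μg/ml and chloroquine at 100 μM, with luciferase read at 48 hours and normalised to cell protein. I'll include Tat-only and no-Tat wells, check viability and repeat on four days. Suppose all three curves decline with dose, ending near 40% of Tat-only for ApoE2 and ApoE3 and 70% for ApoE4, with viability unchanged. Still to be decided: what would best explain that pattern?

The carrier deserves a calculation, since it rises with ApoE. At a ratio of 0.4, the four doses bring 0.75, 2.5, 7.5 and 25 μg/ml of HDL protein. Medium with 10% fetal calf serum already contains bovine HDL, roughly tens of μg/ml, so the addition is minor at low doses and comparable at the highest. It could contribute to the shared decline. However, every isoform receives the same lot and amount, so even if HDL caused the entire 30-point fall with ApoE4, it would not explain the further 30 points with ApoE2 and ApoE3.

Chloroquine at 100 μM for 48 hours could stress the cells, but it is common to all groups. Cell loss would have to be large and isoform-specific to produce this gap, which unchanged viability and protein normalisation argue against.

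The amounts also make competition plausible. ApoE at 34 kDa spans roughly 9 to 300 nM, against roughly 150 to 200 nM Tat. Both bind heparan sulfate proteoglycans and LRP1, so inhibition growing across this range is reasonable. ApoE2 binds the LDL receptor poorly, so its similarity to ApoE3 argues against that receptor being the main route.

The best explanation is dose-dependent, isoform-dependent inhibition by lipid-bound ApoE, with ApoE2 and ApoE3 giving about 60% inhibition and ApoE4 about 30% at the top dose. Reduced Tat entry is the likeliest mechanism, although luciferase alone does not establish it. Matched HDL-only wells would refine the absolute effects, particularly for ApoE4, without changing the ranking.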